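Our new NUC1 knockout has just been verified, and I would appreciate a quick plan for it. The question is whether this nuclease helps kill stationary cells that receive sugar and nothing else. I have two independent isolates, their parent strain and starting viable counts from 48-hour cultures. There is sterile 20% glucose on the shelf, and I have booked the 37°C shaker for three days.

The customary tenfold dilution to 2% (110 mM) can make a deletion that protects nearly a thousandfold look like wild type. Killing saturates at much lower concentrations, where rescue is easier.

Titrate glucose on the parent and pick the lowest fully lethal dose, meaning the start of the plateau with survivors still countable. Expect roughly 10 mM, although that is established for only one background. Test both isolates there and at 110 mM, then compare log10(knockout survival / parent survival) across doses with confidence intervals. Do not dismiss NUC1 on the high dose alone.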